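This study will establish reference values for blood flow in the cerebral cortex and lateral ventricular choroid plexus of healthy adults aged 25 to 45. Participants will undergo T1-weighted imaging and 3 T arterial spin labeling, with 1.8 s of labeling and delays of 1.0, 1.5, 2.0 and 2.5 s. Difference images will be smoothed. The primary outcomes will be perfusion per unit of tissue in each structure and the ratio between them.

Both targets share voxels with cerebrospinal fluid (CSF), whose signal conventional two-tissue correction counts as perfusion. Including CSF changes cortical estimates by approximately 10% and plexus estimates by approximately 30%, so the effect will not cancel in the ratio.

Gray matter, white matter and CSF fractions (p) will be mapped into perfusion space, with plexus classed as gray matter. Compartment signals (m) will be estimated from each delay's difference image by least squares within 5 × 5 in-plane kernels:

ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF

Kernels with negligible CSF will use two tissues. Perfusion will be quantified from mGM. Because mCSF peaks well before genuine CSF signal, probably owing to arterial contamination, it will not serve as an exchange outcome.

The accuracy benefit rests on simplified simulations, and a sensitivity analysis will omit the CSF term. If conclusions differ, we will retain the term, audit segmentation, match map blur to the images, and report both fits without inferring which is more accurate. Otherwise, we will report the three-compartment estimates.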